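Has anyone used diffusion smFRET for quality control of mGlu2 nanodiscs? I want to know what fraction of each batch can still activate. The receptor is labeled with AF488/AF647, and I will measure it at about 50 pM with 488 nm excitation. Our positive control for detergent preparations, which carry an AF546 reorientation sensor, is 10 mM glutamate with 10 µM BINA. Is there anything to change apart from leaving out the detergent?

Yes, cut BINA to 1 µM and keep the glutamate. Your control was designed for green excitation, whereas at 488 nm BINA contributes fluorescent background. At 10 µM it outnumbers your receptor 200,000-fold, so even a faint glow can hide bursts, and subtraction will not bring them back. With saturating glutamate, 1 µM is reported to keep bursts visible and still reorient mGlu2 completely. Use a tenfold weaker stock to hold the solvent constant.

That working dose comes from detergent, so verify it in nanodiscs. Reconstitute your AF546 reorientation sensor and check that the active fraction is the same at both doses. Avoid a closure readout, which glutamate nearly saturates by itself.

The background has only been noted qualitatively on one instrument. Measure protein-free blanks with and without BINA at your usual power, and make sure they fall well under the burst threshold, about 6 kHz for a 0.16 ms interphoton limit. Then subtract background rate times burst duration for each channel and condition. If nanodiscs need more BINA than the blanks allow, stay with AF546.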